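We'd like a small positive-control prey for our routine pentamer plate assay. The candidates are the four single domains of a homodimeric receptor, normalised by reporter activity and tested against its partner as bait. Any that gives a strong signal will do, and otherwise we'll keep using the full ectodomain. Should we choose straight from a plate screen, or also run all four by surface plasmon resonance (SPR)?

Differences in yield needn't trouble you, since you're normalising the preys. What catches my eye is that fragments of a dimer will be dropped for giving empty wells. Such fragments can still bind with near-native affinity by SPR, possibly because the chip lets them pair or avoids washes. Someone mapping the site could therefore discard the correct domain.

That may happen to one of yours, but it can't change your choice. You need a reagent that gives signal on plates, and a domain that binds only on a chip would be useless for that.

Choose from the plate screen. Use your routine conditions, include an irrelevant bait, and keep the domain with the strongest reproducible, specific signal.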